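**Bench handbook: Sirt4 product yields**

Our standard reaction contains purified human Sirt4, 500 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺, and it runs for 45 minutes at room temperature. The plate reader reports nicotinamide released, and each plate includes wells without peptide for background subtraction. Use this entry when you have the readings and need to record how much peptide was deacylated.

1. Calibrate before converting readings. HMG peptide provokes NAD⁺ hydrolysis without deacylation, which peptide-free wells cannot reveal, so assuming 1:1 inflates yields roughly 2.5-fold.
2. Stop initial and final aliquots with an equal volume of 0.5% trifluoroacetic acid, so both measurements cover the same interval.
3. Quantify both peptide forms by HPLC against standards, allowing for dilution, to establish actual conversion.
4. Calculate f = product / blank-corrected nicotinamide, and multiply later readings by f to count only productive turnover.
5. Until calibrated, use 0.4 and mark yields provisional, because that value is thinly supported.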